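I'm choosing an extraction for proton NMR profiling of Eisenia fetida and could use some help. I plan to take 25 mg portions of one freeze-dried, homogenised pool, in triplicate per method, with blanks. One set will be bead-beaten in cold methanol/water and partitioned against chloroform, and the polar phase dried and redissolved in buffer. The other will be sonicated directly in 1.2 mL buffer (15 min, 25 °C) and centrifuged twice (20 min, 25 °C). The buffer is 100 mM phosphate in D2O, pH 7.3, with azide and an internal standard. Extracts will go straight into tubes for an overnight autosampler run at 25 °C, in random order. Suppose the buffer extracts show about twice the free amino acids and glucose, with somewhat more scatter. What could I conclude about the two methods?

Suppose the buffer method were chosen for its higher yield and later proved misleading, despite clean blanks and acceptable triplicates. The step those controls cannot see is metabolite production within the extract. Freeze-drying preserves many enzymes, and whole earthworm homogenate contains abundant gut proteases and glycosidases. Rehydration at pH 7.3 gives them at least 55 minutes at 25 °C with protein and glycogen. Azide inhibits microbial growth but does not stop these hydrolases. Protein makes up roughly half or more of the dry mass, so digesting only a few percent could double many free amino acids.

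Conversion can continue overnight, plausibly explaining the extra scatter. Random ordering spreads this effect among samples without removing the bias, and much of it may precede the first spectrum. Some activity can survive methanol and chloroform too, but cold extraction and protein removal should leave far less.

Alternatively, the solvent method might lose material during partitioning. Modest losses are likely, but amino acids and glucose strongly favour the polar phase, so losing half is improbable unless only part of that phase was collected.

The doubling therefore most likely reflects digestion during preparation and waiting, and cannot be taken as better recovery. Methanol/chloroform is the better choice for representing the original worm. To confirm this, remeasure one tube of each type through the night, and compare buffer extracts with portions heat-inactivated at the moment of rehydration. Rising signals in untreated buffer extracts, and loss of the excess with immediate inactivation, would establish the artefact. Heating only after centrifugation would stop further drift but preserve the excess already formed.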